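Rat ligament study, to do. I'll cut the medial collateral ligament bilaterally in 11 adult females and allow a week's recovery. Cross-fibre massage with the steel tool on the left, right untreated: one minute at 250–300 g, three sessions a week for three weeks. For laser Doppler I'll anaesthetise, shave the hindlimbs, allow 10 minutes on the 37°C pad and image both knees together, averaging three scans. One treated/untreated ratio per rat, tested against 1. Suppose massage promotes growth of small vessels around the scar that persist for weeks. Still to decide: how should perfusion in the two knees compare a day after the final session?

A small vessel beside the treated scar is compressed for one minute, refills, and may dilate for minutes to hours. By the next day, that immediate response should largely have passed, while any vessels grown over the three weeks remain. Both knees are then about four weeks from injury, so both have the vascularity of healing tissue, with extra vessels on the left.

On the day of imaging, those vessels experience anaesthesia, some cooling, the irritation of shaving and then rewarming. Each changes flow, and laser Doppler also sees the overlying skin. To erase the difference, these influences would have to shut down the new vessels or swamp their signal. However, the rat is warmed, both knees receive the same handling and are imaged together, and the ligament lies close to the surface. Shared changes in flow should mostly cancel in the ratio, although skin signal will dilute it somewhat. Lingering skin irritation from the tool could add to the left side, but is unlikely to dominate a day after such brief treatment if the skin is intact.

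Always treating the left knee also means that a consistent side difference would look like a massage effect. Anatomy, surgical handedness or scanner angle would need to produce a systematic bias comparable to the vascular gain. The knees are essentially symmetrical, receive the same transection and share a scan, so any such bias is probably a few per cent at most, with most surgical variation adding scatter. A scan before the first massage would check this cheaply.

The treated knee should therefore show higher perfusion a day after the final session, giving a mean treated/untreated ratio above 1, probably by a modest margin. That reading represents regional perfusion around the ligament and is consistent with persistent new vessels, although counting or locating them would require histology or vascular imaging.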